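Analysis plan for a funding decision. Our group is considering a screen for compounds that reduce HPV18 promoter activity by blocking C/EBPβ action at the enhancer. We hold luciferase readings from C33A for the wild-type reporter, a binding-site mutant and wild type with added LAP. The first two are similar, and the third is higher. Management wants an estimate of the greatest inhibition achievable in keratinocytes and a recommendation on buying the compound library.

These readings arise from a DNA site working together with whatever factors and coactivators the host provides. In C33A, an activating C/EBPβ site may contribute almost nothing, even when its loss cuts activity as much as fourfold in keratinocytes or HeLa. Scarcity of the SWI/SNF ATPases BRM and BRG1 is a possible reason. Using our existing ratio could therefore put achievable inhibition near zero when it might approach three quarters. The LAP response offers no protection against this error, since it may be indirect.

The purchase will wait for three steps.

1. We will profile BRM, BRG1 and LAP/LIP in keratinocytes and HeLa, and confirm that an established activating-site mutant loses activity there.

2. We will verify that our mutation eliminates binding, then titrate both reporters against a constant normalizer in those cells and C33A. Outside findings are mixed, so the decision will rest on this local check.

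3. We will calculate R, the mutant/wild-type ratio of curve areas, across independent keratinocyte experiments. Complete blockade of the site should inhibit by about 100 × (1 − R) percent.

We will recommend purchase only if the confidence interval supports a usable assay window in responsive cells. The estimate will apply to transient reporters only.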